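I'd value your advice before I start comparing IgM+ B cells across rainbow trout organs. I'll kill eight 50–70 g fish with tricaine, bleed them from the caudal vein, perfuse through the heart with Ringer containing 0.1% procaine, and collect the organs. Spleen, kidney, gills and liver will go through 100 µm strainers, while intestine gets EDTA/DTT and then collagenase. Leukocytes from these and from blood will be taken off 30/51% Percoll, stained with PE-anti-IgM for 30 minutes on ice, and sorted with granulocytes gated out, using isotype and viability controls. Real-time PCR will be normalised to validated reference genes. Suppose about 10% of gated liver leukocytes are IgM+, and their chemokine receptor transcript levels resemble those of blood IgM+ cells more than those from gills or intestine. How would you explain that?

The most obvious way for this result to mislead you would be for the liver cells simply to be leftover blood. Isotype controls, viability staining and reference genes would all look fine, because those would be healthy, real IgM+ cells.

However, you both bleed and perfuse the fish, with procaine to help keep the vessels open. If roughly 30 to 40% of gated blood leukocytes are IgM+, blood would have to supply a quarter to a third of your gated liver leukocytes to account for the whole 10%. That is credible in an unperfused liver, but much less so after a good washout. The liver lies downstream of the gills and receives much of its supply through the portal vein, so do note that it blanches and that few erythrocytes remain in the suspension before Percoll. With that, freely circulating cells should be a minor contribution.

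Preparation could also create differences, since only the intestine receives EDTA/DTT and collagenase, and transcripts can change during those incubations. That could exaggerate the intestinal contrast. But gills and liver go through the same mechanical procedure and still differ, so digestion cannot explain the overall pattern.

I would read this as a real liver-associated IgM+ B cell population whose trafficking programme is close to that of circulating B cells. The liver is a nonmucosal organ whose sinusoids continually receive blood leukocytes, so cells that are retained there, or exchange regularly with blood, would be expected to keep a blood-like receptor profile. Gill and intestinal B cells are recruited to and conditioned by mucosal environments, which would account for their different profiles. The data don't establish long-term residence or distinguish cells adhering within sinusoids from those outside the vessels. If you want to make a claim about their location, stain sections of perfused liver for IgM.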